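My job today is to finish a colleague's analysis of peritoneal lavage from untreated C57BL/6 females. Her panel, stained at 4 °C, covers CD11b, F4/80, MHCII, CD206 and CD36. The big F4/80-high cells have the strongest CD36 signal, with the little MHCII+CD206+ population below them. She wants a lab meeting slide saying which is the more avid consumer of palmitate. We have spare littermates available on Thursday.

The tempting slide names the residents, but I expect the small cells to win. Her stain reports only what was exposed in the cold. MHCII-high macrophages add surface CD36 within 20 minutes at 37 °C, so they can look poorly equipped and still take up more. An internal pool would explain this, though that is unproven.

What I need most is uptake itself. On Thursday I will incubate a million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After two washes in cold BSA buffer, I will stain for viability and subset markers, acquire at once, and pair the populations by mouse.

I also want CD36 on warmed and chilled aliquots. A background-subtracted warm/cold ratio above one in the small-cell gate would suggest her stain understated availability.

For support, I will look for higher intracellular CPT1A, TMRM and Cd36/Pparg transcripts in that subset. The slide will say "uptake", since none of this proves oxidation.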